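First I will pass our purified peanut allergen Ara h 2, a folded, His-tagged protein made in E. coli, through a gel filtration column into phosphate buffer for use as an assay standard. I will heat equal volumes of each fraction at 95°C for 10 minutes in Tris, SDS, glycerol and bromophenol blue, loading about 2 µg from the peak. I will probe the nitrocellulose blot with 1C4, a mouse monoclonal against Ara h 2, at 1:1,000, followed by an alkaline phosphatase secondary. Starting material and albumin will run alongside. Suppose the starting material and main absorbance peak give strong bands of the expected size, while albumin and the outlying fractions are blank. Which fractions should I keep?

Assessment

Ara h 2 is a small protein, roughly 17 to 20 kDa with a tag, held together by four disulfide bonds. An antibody that depends on its fold could lose binding if those bonds were broken, so I first wonder about the heating step. However, the sample buffer contains no DTT or mercaptoethanol. SDS and ten minutes at 95°C disrupt noncovalent contacts but should leave most disulfides intact, and four crosslinks in about 150 residues constrain the chain tightly. Strong bands from both the starting material and the peak would confirm that enough of the 1C4 epitope survives, so the blank lanes cannot be blamed on a treatment they all shared.

Could those blank fractions still hide much protein? An alkaline phosphatase blot commonly detects nanograms to tens of nanograms. Even with a poor limit of 100 ng, a blank lane would hold under 5% of the 2 µg in the peak lane. Because equal volumes are loaded, that ratio also applies to the fractions themselves, and discarding them loses little. The strong bands may saturate, but I only need them for identity, since the absorbance trace shows where most of the protein is.

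Nonspecific staining at this load seems unlikely too. Albumin is blank, and the signal has the expected size, matches the starting material and follows the absorbance. An unrelated bacterial protein would have to match in gel mobility, elution and antibody binding, all within an already purified preparation.

That leaves the possibility that the peak consists mostly of wrongly crosslinked oligomers from expression in E. coli. Without reductant, a disulfide-linked dimer would run near 35 to 40 kDa, easily distinguished from the monomer. Bands at the expected size give me no reason to suspect that.

I would keep and pool the fractions across the main absorbance peak that give the strong, correctly sized band, and discard the blank outlying ones. I am confident in that straightforward reading.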